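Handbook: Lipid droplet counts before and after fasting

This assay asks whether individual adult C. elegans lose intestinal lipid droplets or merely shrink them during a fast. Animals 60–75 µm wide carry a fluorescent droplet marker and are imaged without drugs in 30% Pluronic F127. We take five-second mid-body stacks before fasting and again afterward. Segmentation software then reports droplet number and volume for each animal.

Compress every adult to half its diameter or slightly less with 30 µm spacer beads before collecting stacks. In gel alone, adults travel around 120 µm during one stack, so droplets get stretched, missed, or counted twice.

1. Stir uniform 30 µm polystyrene beads into 30% w/v F127 at 4°C. Gentler 40 µm spacers provide too little friction against the glass and leave roughly 24 µm of motion, which spans many droplets.
2. Put worms in 10 µL of buffer, and apply suspension around the drop and to a coverslip. Finish mounting within two minutes, since it gels near 12°C.
3. Press evenly down to one bead layer, which fixes the gap, and let it set near 25°C.
4. Track a landmark in several animals at five-second intervals, because labs have had mixed success. Look for 1–2 µm of displacement.
5. Register slices as needed before segmentation, since internal structures still shift a few microns.
6. Wash the worms free within ten minutes, a duration they tolerate well. Compare them with unmounted controls so that handling damage is not attributed to fasting.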